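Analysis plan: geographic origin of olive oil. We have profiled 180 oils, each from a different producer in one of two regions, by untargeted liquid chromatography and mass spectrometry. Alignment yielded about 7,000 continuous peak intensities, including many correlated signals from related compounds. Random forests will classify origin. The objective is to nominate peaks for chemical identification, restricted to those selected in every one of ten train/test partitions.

Within each training partition, we will average Gini importance over 20 differently seeded forests, retain peaks above the sorted curve's knee, and refit for up to five rounds, intersecting the ten lists each round. Because one miss excludes a peak, SHAP's potentially less stable rankings could empty the intersection without lowering accuracy. If the best-AUC round leaves very few peaks, we will examine earlier rounds, since easily distinguished regions let pruning remove informative peaks unnoticed. Evidence favoring Gini is mixed, so we will compare both metrics' selection frequencies on the same partitions.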